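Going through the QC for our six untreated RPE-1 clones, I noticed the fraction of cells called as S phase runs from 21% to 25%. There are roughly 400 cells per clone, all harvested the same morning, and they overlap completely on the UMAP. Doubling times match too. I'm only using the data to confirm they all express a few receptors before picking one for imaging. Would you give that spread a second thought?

No, that spread is what sampling alone would give you. With 400 cells and a true S phase fraction of 23%, the standard error is about 2.1 percentage points, so six identical clones would typically span about five points. Yours span four, which is only 16 cells between the highest and lowest. The matching doubling times and UMAP overlap agree, so go ahead with choosing a clone.

1. Check the receptors by summing counts within each clone and comparing counts per million, alongside the fraction of cells with any detection. Receptor transcripts are often scarce, so plenty of zeros in individual cells is normal and does not imply a negative subpopulation. There is no need to regress out cell cycle for this.

2. If a receptor is barely detected in all six, use qPCR before calling it absent, since 400 cells can give very few counts for a transcript that still makes a useful amount of protein.

3. Among the clones that express everything, pick on imaging qualities: flat, well-spread cells, reliable attachment to your coverslips or dishes, and low background in the channels you need. Small differences in receptor counts are not worth ranking them on.

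4. If the experiment depends on the receptors being at the surface, stain your favorite under the actual imaging conditions, because RNA cannot tell you localization. This is particularly useful if you will serum starve, which makes RPE-1 cells arrest and grow cilia and can change where some receptors sit.

If they all look equally good, take the one with the most early-passage vials and keep a second frozen for repeating the key result.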